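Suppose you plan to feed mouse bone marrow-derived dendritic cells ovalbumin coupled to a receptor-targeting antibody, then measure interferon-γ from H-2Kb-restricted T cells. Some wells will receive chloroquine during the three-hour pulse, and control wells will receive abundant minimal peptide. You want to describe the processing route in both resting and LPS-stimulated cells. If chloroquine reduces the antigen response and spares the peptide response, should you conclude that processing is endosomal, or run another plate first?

A T cell response reports peptide-MHC-I complexes, and each complex needs both a peptide and an MHC-I molecule. The necessary controls follow from that.

1. A smaller response could reflect less processed peptide, less MHC-I or fewer living cells. One reading cannot separate these possibilities.

2. Added peptide bypasses processing, but it doesn't count MHC-I molecules. In human monocyte-derived dendritic cells, chloroquine can lower surface MHC-I while this control stays normal. The evidence covers only HLA-A2 after three hours at 25 µM, so in mouse cells it is a risk to check.

3. You therefore need a direct measurement. Stain H-2Kb and viability after drug or vehicle, using the assay's dose, duration and activation state. On live cells, calculate the fraction retained as (drug signal − its background) / (vehicle signal − its background).

4. A fraction reproducibly below one shows a loss, but not that the loss weakens presentation. Abundant peptide might hide a shortage, or the shortage might be too small to matter. The first thing to try is diluting peptide until its response on vehicle-treated cells is below saturation and matches the antigen response. Then compare drug with vehicle at that dose.

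5. Each answer belongs to the state tested. In the human cells, LPS can make presentation of a DC-SIGN-targeted antigen sensitive to proteasome and cathepsin S inhibitors, for unsettled reasons. Your cells and receptor may differ, so test those inhibitors and chloroquine with and without 100 ng/ml LPS added with antigen, applying the same controls to each.

Run the extra plate. If H-2Kb, viability and peptide responses hold, read inhibition as an effect on processing. If H-2Kb falls but the dilute peptide response holds, favor processing and confirm it independently. If both fall, report drug sensitivity and assign no route from that drug alone.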